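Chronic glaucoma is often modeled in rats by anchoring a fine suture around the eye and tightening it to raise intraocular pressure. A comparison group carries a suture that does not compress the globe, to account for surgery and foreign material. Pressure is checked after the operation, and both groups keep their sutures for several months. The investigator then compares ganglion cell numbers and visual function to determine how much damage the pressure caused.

The control suture must stand visibly clear of the conjunctiva between anchors once the knot is finished. Retie any that lies flat. Neither easy forceps passage nor normal postoperative pressure is sufficient, since flat loops appear to tighten and can produce hypertension within three to five weeks, even on fully grown eyes. Injured controls then conceal part of the effect. No gap size is established, so verify each sham by weekly tonometry against a predefined criterion, for example at least 80% of readings under 20 mmHg. Allow spare animals for failures.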